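A weak signal is ambiguous if producing it takes two things and you care about only one.

The enzyme AirID attaches biotin to nearby proteins, yet leaves no detectable biotin on itself. Self-labelling also needs exposed lysines, which it possibly lacks, so that test makes an active enzyme look dead.

Similarly, dividing reporter cells can stay blank when given brain extracts containing seeds of protein aggregation. The aggregates possibly grow too slowly to keep pace with division, so real seeds go uncounted.

Exercise.

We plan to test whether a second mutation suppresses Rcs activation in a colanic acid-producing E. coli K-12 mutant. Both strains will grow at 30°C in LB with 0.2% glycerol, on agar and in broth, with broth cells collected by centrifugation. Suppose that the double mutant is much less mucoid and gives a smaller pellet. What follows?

Solution. Both observations depend on more than signalling, so either can fade while signalling persists. Activation is the counterpart of catalysis or seeding, and shedding is probably the second condition for slime. We could announce a suppressor that suppresses nothing.

Expression remains undetermined. Mucoidy can mainly reflect shed polymer, so the double mutant might even express much more. Its small pellet could mean that anchored capsule keeps cells suspended. Spin 1 ml at 3,300 × g for 10 minutes, divide mid-depth turbidity by starting turbidity, and keep suspended cells. Claim suppression only if RT-qPCR shows lower wza and rprA, normalised to 16S rRNA.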